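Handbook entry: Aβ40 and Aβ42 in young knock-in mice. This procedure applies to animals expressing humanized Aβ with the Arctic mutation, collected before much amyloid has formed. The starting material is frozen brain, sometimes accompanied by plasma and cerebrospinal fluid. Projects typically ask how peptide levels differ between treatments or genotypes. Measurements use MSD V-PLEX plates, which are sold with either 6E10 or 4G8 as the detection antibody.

1. **Keep both kits in consideration.** Arctic changes a residue within the 4G8 epitope and leaves the 6E10 site intact, but choosing on that basis may cost you sensitivity. An altered epitope can still bind, and background, accessibility and the mix of peptide forms also matter.

2. **Obtain both, or start with 4G8 if limited to one.** It is said to be more sensitive in young homozygous Arctic brain, and it recognizes mouse Aβ in wild-type controls. The sensitivity claim has a single source and no supporting figures, so check it locally.

3. **Prepare two fractions.** Homogenize in Tris-buffered saline and spin at 100,000 g for one hour. Save the supernatant, then extract the pellet in 5 M guanidine for three hours to release insoluble peptide.

4. **Start concentrated, because Aβ is scarce.** For 4G8, use soluble extract neat, guanidine extract at 1:20, plasma at 1:4 and cerebrospinal fluid at about 1:25. Titrate onward, going further for plaque-rich tissue.

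5. **Give standards the same guanidine concentration.** A 1:20 dilution leaves 250 mM, which can affect binding.

6. **Let identical pooled extracts decide between kits.** For Aβ40 and Aβ42 separately, find which kit stays quantifiable at the highest dilution with acceptable linearity and spike recovery. This step matters most, because synthetic peptides cannot reproduce the contents of tissue.

7. **Present Aβ42/Aβ40 with the concentrations.** A sensitive kit can still underestimate mutant peptide. If both readings share a factor k, then (k × Aβ42)/(k × Aβ40) gives the true ratio. The factor should also drop out of treatment fold changes in homozygotes, but may persist in heterozygotes, which mix mouse and mutant peptides.

8. **Use matching synthetic calibrators for absolute genotype comparisons.** Otherwise, a lower reading could mean either altered cleavage or poorer recognition.

9. **Retest when the mutation, age, extraction or platform changes.** The ranking depends on these conditions and does not extend to blots or staining.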